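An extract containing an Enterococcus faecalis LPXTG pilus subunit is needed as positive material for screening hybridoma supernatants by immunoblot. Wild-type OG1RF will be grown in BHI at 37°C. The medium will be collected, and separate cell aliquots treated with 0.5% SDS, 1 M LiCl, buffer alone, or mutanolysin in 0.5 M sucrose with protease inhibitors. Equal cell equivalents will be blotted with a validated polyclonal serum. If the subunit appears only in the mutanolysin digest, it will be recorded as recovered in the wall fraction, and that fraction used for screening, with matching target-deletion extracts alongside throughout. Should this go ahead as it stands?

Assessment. The extract has one job, which is to present enough recognisable subunit on a membrane for a useful hybridoma to be distinguished from an irrelevant one. The first consideration is therefore whether any of the treatments will release it. Sortases join pilus subunits covalently and attach the finished fibre to peptidoglycan, so SDS and LiCl should leave most of it on the cells. Mutanolysin cuts the glycan backbone and works on E. faecalis despite that organism's resistance to lysozyme. A signal confined to the digest would fit this chemistry.

Abundance could also matter, since only part of an OG1RF population is piliated in BHI, and serum supplementation can raise expression. However, an immunoblot pools material from many cells, and the validated polyclonal will show whether there is enough before any hybridoma supernatant is spent. Shed pili are covered by collecting the medium.

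The form of the antigen deserves more thought. Boiling and reduction do not break the isopeptide bonds between subunits, so the likely pattern is a high molecular weight ladder with little monomer. Size alone cannot identify such a signal, and the digest will contain many other wall components. The matching deletion extract supplies the necessary comparison, because antibodies against unrelated proteins, wall fragments or mutanolysin should react with both lanes, while the polyclonal shows the pattern a true positive should resemble.

Finally, some protoplasts may burst despite the sucrose and contribute cytoplasmic protein. That would weaken a claim of exclusive wall localisation or proof of covalent anchoring. The proposed record says only that the subunit was recovered in the wall fraction, and a little cytoplasm does not make that fraction less useful for screening. Proteolysis during digestion is already addressed by the inhibitors.

The work should go ahead as written. The mutanolysin digest is very likely to provide suitable positive material, and the existing controls are sufficient for that purpose.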